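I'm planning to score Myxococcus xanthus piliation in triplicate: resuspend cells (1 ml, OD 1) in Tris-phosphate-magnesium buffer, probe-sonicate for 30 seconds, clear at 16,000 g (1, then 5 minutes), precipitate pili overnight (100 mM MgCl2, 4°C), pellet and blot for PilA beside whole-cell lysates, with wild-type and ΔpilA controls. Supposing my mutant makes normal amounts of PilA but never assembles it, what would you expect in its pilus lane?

The assay requires pili to detach while cells stay intact, because unassembled PilA resides in the inner membrane. A probe delivering roughly 5–10 W for 30 seconds puts 150–300 J into this 1 ml sample. That is a cell-lysis dose, so a substantial fraction of the several hundred million cells will probably break while their pili are being sheared.

Clearing will not remove all the released membrane. Small vesicles of roughly 50–200 S travel only about 0.3–1 mm in six minutes at 16,000 g, against a liquid depth of around 2 cm. Overnight incubation in 100 mM MgCl2 then provides ample time and divalent cation to aggregate these negatively charged vesicles, carrying PilA into the final pellet.

Little contamination is needed to matter. As a rough illustration, 50% lysis and 20% recovery of the released pilin would put 10% of cellular PilA in the pilus fraction, plausibly comparable to the true surface signal. Neither control exposes this, since ΔpilA has no pilin to release and the wild type should be positive anyway.

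The mutant's pilus lane will therefore most likely show a clear PilA band, possibly approaching wild type, despite having no pili. Sonication should be replaced with vortex shearing, with an assembly-defective strain that still makes PilA, such as ΔpilB, included and the pellets probed for an inner-membrane protein such as PilC. With intact cells, the mutant should give an essentially empty pilus lane beside a normal whole-cell band.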